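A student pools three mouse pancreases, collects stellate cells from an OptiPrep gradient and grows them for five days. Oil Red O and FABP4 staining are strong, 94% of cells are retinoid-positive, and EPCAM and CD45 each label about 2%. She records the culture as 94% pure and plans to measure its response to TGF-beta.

**1. Why might her purity figure be wrong?**

Mesothelial cells from the pancreatic surface can satisfy all those criteria. Limited evidence suggests that they can form around a third of such cultures.

**2. How can she find her own fraction?**

She should count GPM6A-positive mesothelium and SCA1-positive fibroblasts among all nucleated cells on day five, then compare mesothelial Msln and Upk1b with fibroblast Dpt by qPCR.

**3. How should she clean up a mixed culture?**

She should add SCA1-positive selection to a retinoid-positive, F4/80-negative sort and retest. Dpt should persist while Msln and Upk1b plunge.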